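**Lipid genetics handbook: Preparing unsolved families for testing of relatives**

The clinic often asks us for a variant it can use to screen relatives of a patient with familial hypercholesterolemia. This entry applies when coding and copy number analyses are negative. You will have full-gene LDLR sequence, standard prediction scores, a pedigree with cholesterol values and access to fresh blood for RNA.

1. Filter intronic calls by quality, frequency and inheritance only. Branchpoint variants may score zero in SpliceAI, so even a lenient threshold can discard the family's answer.

2. Alongside general prediction, run BPHunter. Keep substitutions and deletions covering a branchpoint or its two upstream bases and scoring at least 3 out of 10. Mapped position reveals candidates that general scores miss.

3. Rank these on their own. Start with whole-motif deletions and branchpoint or −2 changes, especially at sole branchpoints, which have no known backup.

4. Flag every new acceptor dinucleotide between branchpoint and natural acceptor. These escape step 2 and can matter even when weak.

5. Book RNA assays for both classes according to segregation and phenotype. Never reorder the pooled candidates by SpliceAI, because that undoes the selection.

6. Test for exon skipping and partial or complete intron retention, since either can result.

7. Offer testing to relatives only after formal classification, because missplicing alone does not establish pathogenicity. If nothing qualifies, advise continued cholesterol screening. This search is poor for insertions and omits distal and newly created branchpoints.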